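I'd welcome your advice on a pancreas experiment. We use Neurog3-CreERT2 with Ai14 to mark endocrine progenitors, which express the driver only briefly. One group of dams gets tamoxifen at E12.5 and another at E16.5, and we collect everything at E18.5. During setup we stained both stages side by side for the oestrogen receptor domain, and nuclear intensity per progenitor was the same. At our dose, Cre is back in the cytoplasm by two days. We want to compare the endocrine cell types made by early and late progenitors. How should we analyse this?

You can treat each dose as marking its own cohort. An early pulse becomes misleading when later cells switch on the driver while drug is still active, and express it more strongly. They can then recombine more completely than the intended cells, and one has to identify the early cohort by its loss of label with later dosing, or change driver. Your progenitors carry equal Cre at both stages, and the first pulse has ended about two days before the second group is dosed. You need neither workaround.

Go ahead with the two groups. Stain evenly spaced sections for insulin, glucagon, somatostatin and pancreatic polypeptide, and count them blind to dose day. For each embryo, divide the number of tdTomato cells positive for each hormone by all tdTomato cells scored in that stain. Compare the groups across several litters, accounting for litter in the analysis, and include oil-only controls. Report hormone-negative red cells too, since the later cohort has had less time to mature. Describe each cohort as the cells expressing Neurog3 in the day or two after dosing.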